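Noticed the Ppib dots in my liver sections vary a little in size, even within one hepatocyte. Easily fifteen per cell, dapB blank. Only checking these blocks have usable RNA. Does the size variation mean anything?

No, a little variation in dot size is normal, even within one cell. In RNAscope, each dot generally represents a single transcript, so it is the number of dots that matters. Their size depends on how many probe pairs bound to that molecule, how much signal developed around it and where it sits relative to the plane of focus. Transcripts lying close together can also merge into one larger dot.

Fifteen or more Ppib dots per cell with a blank dapB is a comfortable pass. That is a score of about 3 to 4, and the usual requirement is at least 2 (four to nine dots per cell), with dapB below one dot per ten cells. Provided the signal is reasonably even across the area you plan to study, these blocks have usable RNA and you can go ahead.

For the target run:

- Keep the same retrieval and protease conditions, since they clearly suit this tissue.
- Include Ppib and dapB again, so that you can interpret a weak or negative result.
- Use freshly cut sections, or ones stored with desiccant for under three months, because RNA keeps better in the block.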